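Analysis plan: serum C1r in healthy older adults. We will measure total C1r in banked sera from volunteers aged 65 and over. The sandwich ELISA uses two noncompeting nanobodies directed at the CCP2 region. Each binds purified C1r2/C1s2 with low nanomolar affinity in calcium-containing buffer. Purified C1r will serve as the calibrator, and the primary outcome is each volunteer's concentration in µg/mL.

All sera and calibrators will be diluted in PBS containing 5 mM EDTA, 0.05% Tween-20 and 0.5% BSA, without added calcium. Serum C1r is mostly assembled into calcium-dependent C1, which probably conceals these epitopes. Our affinity measurements omit C1q, and dilution alone can leave serum reading blank, so we will dissociate C1 by chelation.

Sera will be diluted 1:100, then serially into the calibration range. Plates will be incubated for two hours at 37 °C before washing and detection.

Support for this treatment is limited to one nanobody pair and does not establish full recovery. We will therefore first test pooled serum and purified C1r with and without EDTA, interpreting a gain in serum alone as unmasking. Concentrations will be reported only if dilution-corrected values agree, additional EDTA gives no further gain, matched EDTA plasma reads similarly, and both C1r-depleted serum and purified C1s read near blank. Spike recovery will not suffice for acceptance, since added C1r may be visible while a volunteer's own remains concealed.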